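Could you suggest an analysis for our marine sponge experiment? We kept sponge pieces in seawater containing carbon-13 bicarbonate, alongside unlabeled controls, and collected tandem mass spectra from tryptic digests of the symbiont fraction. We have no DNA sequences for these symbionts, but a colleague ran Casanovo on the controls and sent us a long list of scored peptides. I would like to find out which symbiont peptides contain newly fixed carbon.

Most people would first search the whole list and trust decoys to remove the mistakes. However, the list includes wrong sequences with the same mass as real peptides. Having been fitted to your spectra, these can outscore both the true sequences and the decoys, and deleting them afterward leaves the true peptides unidentified.

Instead, keep only predictions scoring above 0.99, then search those with cleavage disabled at a 1% false discovery rate and measure incorporation. You will sacrifice some correct candidates, but removing their competitors can win you more correct labeled peptides than you lose.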